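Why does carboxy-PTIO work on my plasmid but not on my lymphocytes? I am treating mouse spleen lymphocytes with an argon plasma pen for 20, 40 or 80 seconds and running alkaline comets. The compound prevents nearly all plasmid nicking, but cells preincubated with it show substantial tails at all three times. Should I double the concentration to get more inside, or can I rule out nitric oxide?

Run carboxy-PTIO on your lymphocytes without plasma before doing either. Keep the dose, agarose, timing and temperature the same, and compare with buffer. Sparing plasmid does not make it safe for cells: it can cause roughly 60% lymphocyte comet damage unaided, and plasma then changes nothing. Exposed slides alone cannot distinguish that from failed scavenging. This isn't universal, as it looks benign or protective in certain other cells and assays, so check yours. If the control is elevated, use less and retest on plasmid, or switch compounds. Until it is clean, nitric oxide remains an open question.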